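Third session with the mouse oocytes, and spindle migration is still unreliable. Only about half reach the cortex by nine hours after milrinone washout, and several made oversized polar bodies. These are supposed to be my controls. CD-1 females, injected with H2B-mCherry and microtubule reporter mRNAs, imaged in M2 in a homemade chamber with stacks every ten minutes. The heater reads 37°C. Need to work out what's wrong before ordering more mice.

I'd check first whether your chamber is squashing the oocytes. Flattening can disturb spindle migration and enlarge polar bodies, which would explain both problems. These are the causes I'd consider, likeliest first:

1. The gap may be too small. Oocytes are about 100 µm across with the zona, so look in your existing stacks for cells that are wider than they were before mounting. Use spacers of at least 150 µm, or an open drop under oil in a glass-bottom dish.
2. The medium may be cool or evaporating. The heater reading isn't the sample temperature, especially with an immersion objective. Run a dummy chamber overnight with a fine thermocouple in it, aim for 37°C there, and cover the M2 with embryo-tested mineral oil. Osmolality should stay near 285 mOsm/kg.
3. The light dose may be too high. This more often causes delay or arrest than large polar bodies. Try stacks every 15 to 20 minutes with 3 to 5 µm steps and the lowest usable laser power.
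4. The microtubule reporter may be overexpressed, which can stabilize spindles. If your brightest oocytes fail most often, dilute the mRNA three- to fivefold.

Your existing movies can narrow this down without any mice. Normally, germinal vesicle breakdown comes within about 90 minutes of washout and anaphase at roughly 8 to 11 hours, so nine hours is a tight cutoff. Punctual anaphase with a central spindle favors compression, while general delay favors temperature, light or reporter.

Then use one or two females, choosing fully grown, cumulus-enclosed oocytes and washing out milrinone through at least five drops. Image injected oocytes in both the old chamber and an open drop for 14 hours, and keep injected and uninjected groups in the incubator, about ten each. Failure only in the chamber implicates the mount, in both imaged groups the light or heating, and in all injected groups the mRNA or injection. If even uninjected oocytes fall well short of about 80% normal polar bodies, replace the medium and oil.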